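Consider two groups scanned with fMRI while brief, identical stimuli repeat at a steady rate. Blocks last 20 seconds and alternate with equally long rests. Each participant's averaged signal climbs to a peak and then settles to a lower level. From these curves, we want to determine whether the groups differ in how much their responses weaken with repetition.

The natural first move is to subtract the peak from the plateau, or take their ratio. To see what that measures, suppose nothing adapts, and each stimulus adds the same response h, at spacing Δ:

y(t) = Σₖ h(t − kΔ).

Early on, mainly positive lobes contribute. Later, all phases of h overlap, giving

plateau ≈ (P − N)/Δ,

where P and N are the positive and undershoot areas. With P = 1, reducing N from 0.60 to 0.42 raises the net area from 0.40 to 0.58. The plateau gains 45% while the peak barely moves, so both difference and ratio change without adaptation.

Once stimulation ends, the positive lobes finish first and expose the summed undershoots. This offset supplies the missing information about N.

Accordingly, average percent signal change at 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset). Compare sustained responses in offset-matched subgroups, and fit sustained ~ group + transient + offset. A remaining gap favors altered adaptation. The argument assumes linear summation, and adjustment may remove real effects sharing a cause with N.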